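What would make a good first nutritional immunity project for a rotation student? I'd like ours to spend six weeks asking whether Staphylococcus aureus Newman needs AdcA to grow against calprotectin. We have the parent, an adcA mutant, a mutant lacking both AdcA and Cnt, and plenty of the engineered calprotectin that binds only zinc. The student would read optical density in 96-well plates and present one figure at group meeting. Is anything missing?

Add wild-type calprotectin, since that is the protein the question is about. Newman's adcA mutant grows worse than its parent with the zinc-only variant, yet has no detectable defect with wild-type protein. This holds at 480 µg/ml in 38% tryptic soy broth and 62% calprotectin buffer, with 1 µM each of added manganese and zinc. Your student could therefore present a requirement that the native protein doesn't impose in that assay.

Have them grow all three strains across a wild-type dose series, divide each optical density by that strain's protein-free value, and compare mutants with parent. The double mutant matters because AdcA can serve as a backup even when the single mutant grows normally.

A good student will ask why removing one of two zinc-binding sites exposes a defect. Possibly the metals left free hinder zinc uptake through Cnt. Or withholding those metals may induce Cnt more strongly and hide the defect. Neither explanation is established, and the design is the same under both. Build the figure on wild-type protein, and give any variant its own panel as a different metal environment.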